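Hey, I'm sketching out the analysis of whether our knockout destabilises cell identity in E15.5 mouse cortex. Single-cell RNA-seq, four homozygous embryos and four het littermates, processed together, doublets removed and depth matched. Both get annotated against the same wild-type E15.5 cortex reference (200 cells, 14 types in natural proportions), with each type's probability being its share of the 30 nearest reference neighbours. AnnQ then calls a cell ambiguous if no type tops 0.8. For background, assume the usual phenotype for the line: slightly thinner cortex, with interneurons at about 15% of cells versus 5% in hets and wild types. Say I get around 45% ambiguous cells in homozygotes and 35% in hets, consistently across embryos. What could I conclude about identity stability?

Let's work out what a perfectly normal cell can score. To top 0.8, it needs at least 25 of its 30 neighbours to be one type. In a 200-cell reference, any type below 12.5% has too few cells to supply them. Interneurons at 5% have about ten, so a flawless interneuron finds those ten and fills the other twenty places with something else. Its own type scores 0.33, no other type can exceed 0.67, and we call it ambiguous.

Using the same reference for both genotypes would make that a shared background if their compositions matched, but our mutants have three times the proportion of interneurons. So how much of the gap does that explain? In hets, interneurons contribute 5 of the 35 ambiguous cells per hundred, leaving 30 of the other 95, or about 32%. If we keep that rate and raise interneurons to 15%, we get 15 plus 32% of 85, or about 42%, with no change in any cell's identity.

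That accounts for roughly seven of our ten points. The remaining three could easily reflect shifts among other rare types in a thinner cortex, since most of the 14 types can never pass the threshold. Consistency across embryos doesn't help, because a reproducible composition change produces a reproducible artefact.

We therefore couldn't conclude that the knockout destabilises identity. The likeliest reading is that we've mostly remeasured the known interneuron excess, although real instability isn't excluded. We should use a much larger reference with well over 30 cells in every type, ideally balanced, and check that held-out wild-type cells of each type get confident calls. Then we can compare ambiguity within each type, embryo by embryo, or standardise both genotypes to the same composition. An excess that survives that, with conflicting lineage markers in individual cells, would support destabilised identity.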